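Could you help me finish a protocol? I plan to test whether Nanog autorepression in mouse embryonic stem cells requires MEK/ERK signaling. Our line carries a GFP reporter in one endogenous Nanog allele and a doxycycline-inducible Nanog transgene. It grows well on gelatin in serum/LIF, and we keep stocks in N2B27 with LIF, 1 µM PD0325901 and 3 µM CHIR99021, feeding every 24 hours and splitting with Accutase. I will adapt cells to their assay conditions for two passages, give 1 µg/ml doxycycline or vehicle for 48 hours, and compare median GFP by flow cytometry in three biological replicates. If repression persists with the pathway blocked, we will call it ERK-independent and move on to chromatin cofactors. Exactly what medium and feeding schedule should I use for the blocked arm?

Can I simply use the stock 2i/LIF? Against serum/LIF, it also removes serum and inhibits GSK3, either of which could change Nanog transcription. Since the line grows well in serum/LIF, I can add PD0325901 alone.

Does adding inhibitor mean ERK stays off? Normally 1 µM suppresses it strongly, but two passages of inhibition also relieve negative feedback on RAF. Doxycycline then raises Nanog, which might increase autocrine FGF signaling. As ligand accumulates between feeds, some ERK activity could return specifically in the induced cells. That is only a risk, but it would produce exactly the result you would call ERK-independent, and healthy uninduced stocks cannot exclude it.

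Would more frequent feeding solve that? It would remove ligand, but matched feeding could weaken repression in the unblocked arm, and fresh serum itself stimulates ERK. I would rather keep daily changes and measure the block.

Could GFP mislead me? Stable GFP lags transcription, but several divisions in 48 hours should dilute it enough. MEK inhibition will also raise the baseline, so each doxycycline sample must be compared with vehicle in the same medium.

What would I write into the protocol? Use your usual serum/LIF on gelatin with 1 µM PD0325901 and no CHIR99021, against serum/LIF with matched DMSO. Adapt for two passages with daily feeding and plate at equal density. Replace the medium completely at 0 and 24 hours, with freshly added inhibitor and doxycycline or vehicle, and harvest at 48 hours.

My one precaution is to blot phospho-ERK and total ERK from parallel wells of all four conditions just before the 24-hour feed, about 15 minutes after it, and at harvest, lysing directly in the dish.

How sure am I? I am confident of strong inhibition without doxycycline, but only moderately confident with it. Call persistent repression ERK-independent only if phospho-ERK stays suppressed in the induced cells.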